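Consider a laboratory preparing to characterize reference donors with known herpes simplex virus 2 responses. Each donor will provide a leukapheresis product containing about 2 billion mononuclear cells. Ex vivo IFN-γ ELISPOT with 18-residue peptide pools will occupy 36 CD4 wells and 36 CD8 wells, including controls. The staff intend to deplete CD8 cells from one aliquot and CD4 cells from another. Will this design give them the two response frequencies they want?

Each spot marks a cell that secreted IFN-γ. To assign peptide responses to one T-cell subset, the other is removed. To keep counts comparable, each well receives the cells recovered from 500,000 starting cells.

With W wells per subset, each depletion consumes W × 500,000 cells, so two consume W × 1,000,000.

For these responses, CD8 cells attached to M-450 anti-CD8 Dynabeads give approximately the count of a CD4-depleted aliquot. The same starting cells can therefore fill both sets of wells, with bound cells read for CD8 and unbound cells for CD4. The requirement falls to W × 500,000. This saving matters when the available cells cannot comfortably cover two depletions.

Here W is 36, so two depletions take 36 million cells, under 2% of the leukapheresis product. Saving 18 million would change neither the panel nor the expected counts.

The staff should perform both depletions as intended. They should stimulate for 24 hours, using 3.3 µg/ml per peptide for CD8 and 0.33 µg/ml for CD4, and report spots per 500,000 starting cells.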